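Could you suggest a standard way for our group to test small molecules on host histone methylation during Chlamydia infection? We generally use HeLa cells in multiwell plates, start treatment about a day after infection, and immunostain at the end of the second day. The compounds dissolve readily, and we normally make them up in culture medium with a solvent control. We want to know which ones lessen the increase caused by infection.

Add each compound to the medium already on the cells, and always leave some infected wells untouched. Exchanging medium at 24 hours removes part of the 48-hour hypermethylation by itself. A refreshed solvent control is still valid, but it cannot tell you that your assay window has narrowed.

Calculate the stock volume as well volume × target concentration / (stock concentration − target concentration). Premix it with roughly 100 µL taken from that well, pipette it back, and rock. Deliver solvent identically. Include compound, solvent, untouched, and medium-change-only groups for both infected and mock cultures.

Score individual nuclei with inclusions excluded, reporting intensity and the share above twice the matched uninfected mean. Establish the phenotype in untouched wells, then see how much survives in the medium-change and solvent groups. This check matters because the two delivery methods have not been compared head to head. Judge compounds against solvent, and measure bacterial load, since fewer bacteria also means less methylation.

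Whenever replacement is unavoidable, refresh compound and solvent wells equally and retain the untouched group.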